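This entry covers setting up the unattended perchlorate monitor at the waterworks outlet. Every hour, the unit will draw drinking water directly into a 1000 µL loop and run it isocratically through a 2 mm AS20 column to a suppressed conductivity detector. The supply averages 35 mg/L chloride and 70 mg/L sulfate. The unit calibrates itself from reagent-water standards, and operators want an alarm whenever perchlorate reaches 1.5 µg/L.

1. **Test the outlet water before enabling the alarm.** Its matrix can lower peak areas by 30–45% near 1 µg/L at this volume, so the alarm could miss a real exceedance. Automatic calibration in clean water cannot detect this.
2. **Feed three solutions through the loop, in triplicate.** Use outlet water, the same water with 1.5 µg/L added, and a 1.5 µg/L standard. Laboratories report differing losses, so this unit needs its own measurement.
3. **Calculate recovery.** It is 100 × (spiked − unspiked area) / standard area. At 85–115%, no change is needed.
4. **Otherwise, fit a 500 µL loop, recalibrate and retest.** Smaller injections lose less, and this one quantifies to about 1.5 µg/L.
5. **If it still fails, move the measurement to the bench.** There, samples can be stripped of matrix anions with a barium/silver/hydrogen cartridge and recovery checked again.
6. **Put the alarm into service when recovery passes with 1.5 µg/L inside the calibrated range.** Until then, send any sample reading just under the threshold for reanalysis.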